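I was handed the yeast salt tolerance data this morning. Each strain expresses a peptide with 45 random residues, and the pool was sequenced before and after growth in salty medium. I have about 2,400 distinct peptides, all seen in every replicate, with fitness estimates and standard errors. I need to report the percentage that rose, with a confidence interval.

Are these really 2,400 independent draws? Mutated descendants of one clone could pass the filters in every replicate, and I would be counting one peptide's fate repeatedly. That could skew the percentage and would make my interval too narrow. I'll first compute pairwise mismatches, flanks included, and cluster by single linkage at a cutoff where membership holds steady. From each family I'll keep the member with the smallest standard error, whatever its fitness. My rate and interval will come from significantly rising representatives out of all detected families.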